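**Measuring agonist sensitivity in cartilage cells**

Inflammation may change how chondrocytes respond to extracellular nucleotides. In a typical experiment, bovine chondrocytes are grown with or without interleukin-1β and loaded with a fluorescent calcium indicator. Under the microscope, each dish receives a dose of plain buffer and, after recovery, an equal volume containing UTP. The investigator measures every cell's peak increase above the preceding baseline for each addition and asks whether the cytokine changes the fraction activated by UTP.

Score each dish against its own buffer mean plus three standard deviations, but restrict that value to a fixed noise boundary. Choose the boundary, B, in advance, above the noise in pooled untreated buffer readings and below unambiguous UTP responses, with acquisition settings held constant. A cell counts as activated when its UTP increase exceeds min(mean + 3 SD, B). Report cells whose buffer increase exceeds B as a separate outcome.

The restriction is useful because chondrocytes detect fluid movement. Should the cytokine heighten that sensitivity, the negative control will contain genuine signals. A small minority of large responses widens the standard deviation enough to disqualify real UTP responders, so a sensitized culture can appear less responsive.

The boundary cannot reveal whether movement or UTP triggered a given cell. Repeat the comparison in the selected subset that ignored buffer, and test a receptor antagonist. Because experience with this formula is limited to one neuronal system, verify that moderate changes in B preserve the conclusion. Noisy dishes may give false positives, and the approach fails when noise and responses largely overlap.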